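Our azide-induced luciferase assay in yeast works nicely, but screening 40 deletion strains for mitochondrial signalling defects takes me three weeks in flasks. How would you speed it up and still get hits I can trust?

Move to 96-well deep-well plates, which should cut this to about a week. First confirm that wild type induces as it does in flasks, since aeration matters.

Grow 0.5 mL cultures with fast shaking under breathable seals to mid-log, then split each into untreated, azide and antimycin A (try 10 µM) wells, keeping your usual azide dose and timing. Azide might also induce independently of respiration, hiding real mutants. Check whether it still induces in cells lacking its target, Complex IV. Read in white plates and normalise to OD. Run three independent colonies on separate days, varying positions, with wild type and a known defective strain on every plate.

Both inhibitors lower ATP, so with firefly luciferase use a lysis assay supplying ATP, and counterscreen with a constitutive reporter. Compare basal signal as well as fold induction, and check for petites on glycerol.

Retest hits in flasks, including strains that fail only with antimycin, then confirm by qPCR of an endogenous target and complementation.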